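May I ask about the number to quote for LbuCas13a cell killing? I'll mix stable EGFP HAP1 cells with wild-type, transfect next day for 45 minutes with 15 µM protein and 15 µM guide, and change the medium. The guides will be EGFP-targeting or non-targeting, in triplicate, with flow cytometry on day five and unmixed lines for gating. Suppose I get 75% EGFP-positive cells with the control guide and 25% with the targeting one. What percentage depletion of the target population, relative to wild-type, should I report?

The wild-type cells serve as the internal reference, so the useful quantity is the ratio of EGFP-positive to negative cells. With the control guide this is 75/25, or 3. With the targeting guide it is 25/75, or one third. The targeting ratio is therefore one ninth of the control ratio. Simply comparing 25% with 75% gives 67%, which understates depletion because removing target cells also shrinks the total.

The guide and nuclease have a second effect worth considering: they cut the mRNA encoding the label, so living target cells could dim and be counted as wild-type. To matter, this would have to hold many survivors inside the negative gate on day five. The complex is delivered as a single pulse, however, and is then degraded and diluted by roughly five or more divisions in growing HAP1 cells, while the intact gene keeps producing mRNA. Ordinary EGFP also persists with a half-life of roughly a day, and a bright line usually needs a tenfold or greater fall to look negative. Early dimming is plausible, but substantial misclassification by day five is unlikely. The unmixed controls will show whether the positive peak has returned to its usual position.

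The concentrated protein, RNA and transfection medium may themselves stress cells, and EGFP expression may alter growth or recovery after the medium change. Both guide conditions share these effects, so the non-targeting ratio accounts for them. Washing away detached dead cells is part of the intended measurement, and harvesting treats both populations alike.

The figure to report is 100 × (1 − 1/9), or about 89% depletion of EGFP cells relative to wild-type, normalised to the non-targeting guide at day five. Depletion is the appropriate term, since the measurement includes any growth delay as well as killing.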